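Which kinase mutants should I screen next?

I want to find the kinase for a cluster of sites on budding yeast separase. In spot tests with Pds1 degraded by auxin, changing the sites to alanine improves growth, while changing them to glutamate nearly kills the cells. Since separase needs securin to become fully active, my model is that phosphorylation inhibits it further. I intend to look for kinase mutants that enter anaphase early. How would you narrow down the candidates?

Check the sign of your model first, or you may screen for the opposite of the phenotype you need. Your reasoning assumes that auxin reproduces a PDS1 deletion. Degrons can leave a tenth to a fifth of the securin, and such cells can suffer from unrestrained separase. The leftover protein probably suffices for activation, although that explanation is unproven.

Put wild-type ESP1 on a centromeric plasmid into your degron strain with normal separase. Spot it against empty vector at 25°C, with and without enough auxin to leave the vector strain growing poorly.

If the additional copy hurts on auxin, the alanine allele behaves as less active and the glutamate allele as more active. Phosphorylation would then be predicted to stimulate separase. Shortlist kinase mutants that improve growth on auxin and reduce premature spindle elongation. Favor those that fail to rescue the glutamate allele, which should bypass the kinase, and then test phosphorylation directly, since substitutions are imperfect mimics.

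If the additional copy helps, the excess-activity interpretation does not apply. If it has no effect, these plates cannot yet tell you which screen to run.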